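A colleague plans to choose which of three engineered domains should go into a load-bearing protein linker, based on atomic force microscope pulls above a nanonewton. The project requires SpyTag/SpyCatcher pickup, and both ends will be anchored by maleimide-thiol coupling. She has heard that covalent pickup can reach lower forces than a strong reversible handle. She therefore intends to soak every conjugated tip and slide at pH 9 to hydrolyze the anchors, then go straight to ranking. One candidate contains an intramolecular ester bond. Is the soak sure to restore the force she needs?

No. It is the right fix to try first, but the ranking should wait until she knows it helps.

The lower maximum is bench experience with SpyTag/SpyCatcher against Fgβ/SdrG, which exceeds 2 nN, using GB1 and Cpe0147 C1 polyproteins. Her domains need their own check. Ring hydrolysis does strengthen a maleimide-thiol adduct, and a tether pulled only once may break before its anchors have strengthened. However, the original comparison also changes the polyprotein and tip protein. Another link might fail first, or fewer tethers might account for the lower maximum, and a soak would cure neither.

Without the project requirement, I would recommend the reversible handle. As it stands, she should proceed as follows.

1. Conjugate one construct using a single surface batch. Leave one set of tips and slides untreated, and hydrolyze the anchors at both ends of the other in mildly alkaline buffer.
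2. Collect similar numbers of events from each set, accepting only single tethers with the full marker fingerprint.
3. Match the loading rates, calculated as retraction speed times the slope of force against piezo displacement just before rupture. Otherwise, faster loading could pass for an improvement.
4. Compare medians and upper percentiles, because maxima rise with sample size.
5. Check that the proteins remain intact, especially the ester-containing candidate. Treatment at pH 9 can damage such bonds and could make a good domain rank last.
6. Adopt the soak if forces rise and the protein is undamaged. Failing that, confirm that hydrolysis occurred and look for another weak link.

In the final ranking, a domain that never unfolds counts as stable only up to the forces its tethers reached, so two such domains cannot be ordered by detachment force. I recommend approving the treated and untreated comparison now and postponing the choice of linker domain until it is done.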